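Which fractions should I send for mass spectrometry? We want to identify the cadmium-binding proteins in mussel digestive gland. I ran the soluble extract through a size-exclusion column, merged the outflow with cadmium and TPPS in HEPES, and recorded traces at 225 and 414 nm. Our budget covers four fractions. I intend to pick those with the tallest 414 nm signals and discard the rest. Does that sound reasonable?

Repeat the run with 0.1% SDS in the post-column reagent before you choose or discard anything. Proteins can bind the TPPS released when they take its cadmium, shifting it from 414 nm toward the complex's band at 432 nm. Your present trace may thus be flat where a binder elutes, especially in protein-rich regions. SDS suppresses that interaction.

1. Mix 50 mM HEPES–NaOH at pH 8.0, 2 µM TPPS and 6 µM cadmium sulfate. When the 432 nm band has appeared, add SDS to 0.1%.
2. Scan cadmium-free TPPS from 400 to 450 nm alone, with extract, with SDS, and with both. Starting from 0.1%, settle on the lowest SDS concentration that keeps the maximum at 414 nm at your highest protein load.
3. Run 0.1 mg/mL lysozyme as a nonbinder. Also add EDTA to reagent containing extract and make sure the 414 nm peak appears. EDTA by itself says nothing about masking.
4. Separate the extract without detergent, introducing reagent only after the column. Follow protein at 225 nm and released dye at 414 nm.
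5. Check dye recovery and complex stability at your flow ratio. Equal flows halve the SDS concentration, and mixing can move the pH, so adjust the reagent if needed.
6. Choose regions from the new trace, then collect them in a separate run without reagent for mass spectrometry.
7. Once you have purified a candidate, test it at about 0.05 mg/mL in the SDS reagent. A binder should raise 414 nm and lower 432 nm against a protein-free blank.

Don't read peak height as affinity, because the assay is qualitative. Experience with the recipe is narrow, and nobody should assume their protein stays folded in SDS. Weak, slow or detergent-sensitive binders may be missed, and surplus cadmium can fill scarce sites without freeing dye. Confirm your candidates, and any negatives that matter, by isothermal titration calorimetry without dye or detergent.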